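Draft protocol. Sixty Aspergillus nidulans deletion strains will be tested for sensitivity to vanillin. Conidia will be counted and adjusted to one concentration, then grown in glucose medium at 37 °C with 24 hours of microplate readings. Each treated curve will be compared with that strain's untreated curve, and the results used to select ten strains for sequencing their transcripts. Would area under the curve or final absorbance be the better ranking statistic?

Comments. Unequal inocula would be the usual concern, but counting and adjusting the conidia deals with that.

More serious is that both statistics summarise the same observation. No analysis can retrieve a defect that left no trace in the data. If a deletion here impairs only colony spreading, either ranking could exclude it as unaffected.

Neurospora deletions can behave this way with furfural, showing sensitivity on agar and none by optical density. The reason is unknown and the examples are few, so whether Aspergillus does so with vanillin must be tested before selection.

1. Calibrate a moderate and a strong dose on the parent, separately in liquid and on agar.
2. Run all sixty strains in both formats, with untreated controls, concurrent parent and three independent replicates.
3. Score added lag and endpoint inhibition individually, since area under the curve blends them. Count germinated conidia separately.
4. Fit colony extension rates after growth starts. Divide each mutant's treated-to-untreated ratio by the parent's; values below one suggest sensitivity.
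5. Choose the ten from strains reproducibly sensitive on any measure, including those with normal liquid curves.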